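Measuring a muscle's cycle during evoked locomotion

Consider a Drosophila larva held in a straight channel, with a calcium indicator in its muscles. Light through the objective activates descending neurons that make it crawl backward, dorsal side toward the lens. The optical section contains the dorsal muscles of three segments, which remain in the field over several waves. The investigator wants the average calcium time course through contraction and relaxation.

Ordinary cycle averaging is appropriate. Track each muscle, calculate ΔF/F, align successive waves on the start of shortening, and average within each animal.

A light trigger can restrict the observable phase when it evokes rolling through nociceptors. The larva then rolls toward the stimulated side, and a shallow section mostly captures muscles tightening into the bend, while others relax out of view. This larva, however, crawls without rotating. The same muscles stay beneath the lens as they shorten and recover, so every complete wave supplies both phases.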